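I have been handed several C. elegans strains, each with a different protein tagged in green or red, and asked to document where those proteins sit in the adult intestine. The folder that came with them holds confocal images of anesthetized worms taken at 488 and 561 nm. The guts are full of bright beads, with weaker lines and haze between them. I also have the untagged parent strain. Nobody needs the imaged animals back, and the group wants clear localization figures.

I should look at the parent first. If it has the same beads, they are gut granules, and more laser power will only brighten them along with the tags. My instinct is to keep the worms alive to protect the fluorophores, but a short treatment at 95°C nearly erases granule fluorescence in both channels, and GFP, YFP, mCherry and mScarlet can survive it.

What matters most is where each protein lives. Anything anchored in plasma, nuclear or autophagic membranes is a good candidate. Actin and P granule markers can hold their position, though actin may fade. Soluble, peripheral membrane, nuclear interior and mitochondrial tags fare badly, so I will image those alive.

For the candidates, I will start by washing day-one adults in S medium and leaving them barely covered in a 1.7 ml polypropylene tube. I must leave out levamisole, which can distort nuclei during fixation. Next I add roughly 1 ml of 95°C water, cool quickly, let them settle and put them back in S medium. The timing needs a pilot, from a few seconds up to a minute, and I want the least that darkens the granules. I will mount them on grooved 10% agar, trimmed to fit inside the coverslip, and seal with beeswax. Leftovers can go to 4°C with sodium azide.

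How will I know it worked? The mechanism is unknown, the evidence is sparse and blue autofluorescence is untested, so I need my own controls. I will image fixed worms and live siblings in 3 mM levamisole on one day, without touching acquisition or display settings. The parent's mean gut intensities give me (fixed − background)/(live − background), which ought to be much less than one. For every tag, I will compare brightness and arrangement away from granules.

Heat also rounds the lumen and seems to collapse the excretory canal, so any claim about those shapes must come from live worms.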